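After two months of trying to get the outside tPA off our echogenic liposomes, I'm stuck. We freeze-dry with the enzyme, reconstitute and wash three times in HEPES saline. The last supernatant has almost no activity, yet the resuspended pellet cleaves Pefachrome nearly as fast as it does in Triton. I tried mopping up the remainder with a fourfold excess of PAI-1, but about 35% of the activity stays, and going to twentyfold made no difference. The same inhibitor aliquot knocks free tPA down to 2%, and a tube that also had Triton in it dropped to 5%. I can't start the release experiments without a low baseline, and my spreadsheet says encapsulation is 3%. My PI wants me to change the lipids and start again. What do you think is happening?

I think your washing has worked, and Pefachrome is reaching tPA inside the liposomes. Freeze-dried echogenic liposomes can admit a small substrate while excluding PAI-1, which explains the active pellet, the inhibitor plateau and the drop with Triton. Your 3% assumes that the substrate stays outside. Use the activity that survives PAI-1 as your measure instead: 35% less the 5% background means that about 30% of the pellet's activity is protected, with the remainder surface-bound or in open vesicles.

Substrate doesn't enter every preparation equally well, so check yours by running free tPA with and without Triton and correcting your lysed rate for any difference. If that clearly exceeds the intact rate, 30% is an underestimate.

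The main alternative is surface tPA that lipid shields from PAI-1 until Triton frees it. To check, add tPA to reconstituted empty liposomes and repeat the inhibition. A fall to 2 to 5% supports true entrapment in your prep. A plateau near 35% points to shielding, in which case try an isosmotic wash containing about 0.1 M arginine.

For release, pretreat with fourfold PAI-1 and wash out the excess, or it will inhibit whatever you release. Apply ultrasound or sham treatment, spin, and assay the supernatant against a Triton-lysed total. That should give you your low baseline. Spike in free tPA to check for inhibitor carryover, and avoid sampling any floating liposomes. If spinning itself causes leakage, use clot lysis or a plasminogen-coupled assay, since plasminogen can't reach enclosed tPA.

I'd keep the lipids and show your PI the 35% versus 5% comparison. Reformulate only if tPA itself escapes too quickly in the sham.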